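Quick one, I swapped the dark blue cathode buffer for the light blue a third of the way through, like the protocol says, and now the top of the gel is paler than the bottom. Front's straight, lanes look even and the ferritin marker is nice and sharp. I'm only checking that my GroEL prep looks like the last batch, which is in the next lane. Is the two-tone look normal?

Yes, that's normal. The dark cathode buffer has about ten times as much Coomassie as the light one, so the dye that entered early carries on toward the bottom while the top clears behind it. With a straight front, even lanes and sharp ferritin, the gel is running well.

Let it finish, then fix and stain as usual, since the dye left from the run can miss faint bands. If your GroEL matches the last batch, with one main 14-mer band around 800 kDa and no extra smear or lower bands, you're good to go.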